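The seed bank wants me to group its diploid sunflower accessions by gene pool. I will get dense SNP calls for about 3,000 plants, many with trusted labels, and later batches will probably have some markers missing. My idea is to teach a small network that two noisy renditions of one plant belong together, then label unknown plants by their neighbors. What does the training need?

My first instinct is to make the noise by dropping calls, since that keeps the rest truthful. But with small encoders on dense dog panels, that choice alone costs about four times the held-out clade error of flipping alleles, and dropping more doesn't cure it. I can't assume the same benefit in sunflowers, so flipping is my starting choice and I'll test it.

Each rendition gets a newly drawn flip probability, uniform from about zero to 0.99. Selected 0s and 2s turn into 1s, and selected 1s go either way with even odds. The top of that range is biologically absurd, but dog models tolerate it. Next I'll drop calls at a second probability drawn likewise, and one-hot encode four states, counting missing. I want both corruptions because later batches will have holes, and flipping alone isn't known to cope with those.

I'll fit dropping only, flipping only and both under several seeds, and let the three nearest training plants vote on each reserved plant's gene pool. If flipping beats dropping beyond the seed spread, I'll use it with dropping as a supplement. Otherwise, I'll take whichever sorts our accessions best.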